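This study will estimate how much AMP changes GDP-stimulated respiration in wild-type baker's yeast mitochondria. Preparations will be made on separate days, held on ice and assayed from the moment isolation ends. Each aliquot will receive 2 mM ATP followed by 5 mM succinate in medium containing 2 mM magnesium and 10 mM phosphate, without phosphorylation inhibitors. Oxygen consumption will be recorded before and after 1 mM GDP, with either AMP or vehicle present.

The outcome will be the post-GDP rate minus the same trace's baseline, logged with time since isolation.

Each preparation's first trace will be untreated and tabulated on its own, whatever its value. Stimulation can be about 2.3-fold at that point before settling near 1.25-fold for several hours. Pooling all traces would therefore inflate one arm, even with counterbalancing.

Vehicle traces will begin 15–30 minutes later and continue until two consecutive outcomes agree within the instrument's established repeatability. AMP and vehicle will then be interleaved in balanced order, with replication chosen from plateau scatter for an increment of roughly 50 nmol O/min/mg. A final vehicle trace will test stability, and preparations failing that test will be flagged.

The effect for each preparation will be the mean AMP outcome minus the mean vehicle outcome, using interleaved traces only. Any follow-up on the initial response will use one first trace per preparation at matched times.

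Because the expected pattern derives from one laboratory and strain, the plateau will be verified every day.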